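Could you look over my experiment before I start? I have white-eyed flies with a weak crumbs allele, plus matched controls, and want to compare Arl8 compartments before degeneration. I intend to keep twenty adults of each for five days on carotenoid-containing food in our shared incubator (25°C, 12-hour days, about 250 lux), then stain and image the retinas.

Raise daytime brightness to 2,100–2,500 lux at the vials, keeping the 12-hour nights fully dark. This phenotype is light-dependent, so 250 lux risks a false negative, although the true threshold is unknown. Your mutant should remain intact for ten days on that cycle, which you can verify with phalloidin.

Try a small batch first. If control Arl8 compartments form neither rows nor clusters, you probably need more light.

Pilot brightness and duration separately for any other mutant, since some lose rhabdomeres at lower intensities even with dark nights.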